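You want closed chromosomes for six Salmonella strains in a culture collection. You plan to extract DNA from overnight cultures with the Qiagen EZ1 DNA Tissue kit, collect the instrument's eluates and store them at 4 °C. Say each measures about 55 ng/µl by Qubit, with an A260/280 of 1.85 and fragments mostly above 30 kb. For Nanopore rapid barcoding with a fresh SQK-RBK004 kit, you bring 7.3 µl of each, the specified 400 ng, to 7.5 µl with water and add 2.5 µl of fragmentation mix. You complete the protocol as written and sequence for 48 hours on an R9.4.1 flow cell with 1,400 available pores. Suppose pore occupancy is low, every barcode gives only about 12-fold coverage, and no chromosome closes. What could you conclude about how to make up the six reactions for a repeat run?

Twelvefold coverage of six genomes of about 4.8 Mb is only around 350 Mb, a small fraction of what this flow cell should deliver. That shortage is enough to explain the open chromosomes. With 1,400 available pores but low occupancy, I suspect that too few molecules carrying adapters reached them. The uniform result points to something all six samples shared.

Was there too little DNA, or was it damaged? Qubit is selective for double-stranded DNA, so RNA is unlikely to have inflated the input much. Fragments above 30 kb argue against serious degradation, and storage at 4 °C is gentle. A fresh kit makes reagent failure less likely. Losses during pooling, cleanup or loading remain possible, although nothing in the handling points to them.

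Each molecule must first be cut and tagged by the transposase, or it cannot receive a sequencing adapter, however intact it is. Here 7.3 µl of a 10 µl reaction is untreated eluate, so anything carried out of the extraction is present at 73% of its original strength. Residual chaotropic salt, alcohol or magnetic particles could interfere, as could anything that binds the magnesium the enzyme needs. An A260/280 of 1.85 excludes none of these. Poor tagging would leave plenty of DNA but little usable library in every barcode, and cleaning the pool afterward would come too late.

So meeting the specified 400 ng does not show that the reactions were suitably made up. Adding more eluate would increase any inhibition. Using less might relieve it, but would sacrifice DNA, and I do not know what dilution would suffice. Exchanging the liquid avoids that guess.

I would gently bead-purify each extract, elute in 10 mM Tris, measure it again and use 400 ng in 7.5 µl. Inhibition is my best explanation, but this run does not prove it. Before committing another 48 hours, I would briefly sequence cleaned and untreated portions of one extract under separate barcodes, expecting many more reads from the cleaned portion.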